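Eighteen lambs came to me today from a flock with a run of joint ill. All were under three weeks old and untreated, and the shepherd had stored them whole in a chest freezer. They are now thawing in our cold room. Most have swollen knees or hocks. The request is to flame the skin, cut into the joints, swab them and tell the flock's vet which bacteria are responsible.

My blade has to cross skin, so what will still be alive there? A quick flame can miss bacteria down in the wool and creases. Freezing may have let them move deeper, and thawing gives them time to multiply. Carried inward, they could overgrow the cause or be mistaken for it.

So I will clean off the dirt and apply 70% alcohol before any heat. Once it has dried and the bottle and wipes are well away, I will flame for 2–4 seconds, cut with a fresh sterile blade and swab the synovium without brushing the wound edges.

That might halve the mixed cultures, which still leaves plenty. On each lamb I will therefore start with a normal-looking opposite joint as a control, then do the two worst, all before opening the body. I will trust heavy, pure growth of a pathogen that is common in damaged joints and scarce in controls, remembering that some controls may be infected too.

The support for this is thin and comes from piglets. I will check it by tracking the fraction of mixed cultures in affected and control joints from the first batch.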